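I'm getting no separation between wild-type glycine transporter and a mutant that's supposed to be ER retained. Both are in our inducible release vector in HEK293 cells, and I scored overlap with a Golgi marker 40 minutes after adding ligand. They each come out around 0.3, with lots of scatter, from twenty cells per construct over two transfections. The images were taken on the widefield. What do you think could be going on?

My best bet is that the measurement is hiding the difference. ER crowds around the Golgi in HEK293 cells, and widefield blur could give 0.3 with no export at all. Alternatively, 40 minutes may miss the wild-type peak, or release may be failing through overexpression or ineffective ligand.

Look through your wild-type images first. Obvious Golgi accumulation points to the scoring. Try background-subtracted intensity inside the Golgi mask divided by that in nearby ER, and plot it against cell brightness. If only dim cells show enrichment, use less DNA.

Next, run wild type alone at 0, 20, 40, 60 and 120 minutes with fresh ligand, using confocal or deconvolved stacks. If you're using RUSH, try 40 µM biotin and check for leakage at time zero, since biotin in the medium can release cargo early. Then compare both constructs at the peak, each against its own no-ligand control, with about 30 similarly expressing cells in each of three transfections.

If there is no peak, release for two hours at 20°C in HEPES-buffered medium to trap cargo in the Golgi, alongside a cargo known to release well. If neither moves, suspect the release system. Your fallback is surface biotinylation or an Endo H blot after about four hours at 37°C, where only wild type should gain appreciable surface or resistant protein.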